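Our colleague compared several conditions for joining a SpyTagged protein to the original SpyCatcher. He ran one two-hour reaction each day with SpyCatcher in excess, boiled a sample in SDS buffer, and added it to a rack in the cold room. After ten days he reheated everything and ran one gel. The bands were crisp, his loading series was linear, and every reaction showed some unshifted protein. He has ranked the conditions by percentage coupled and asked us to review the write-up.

Most people would do as he did and collect the samples for one gel, since this avoids variation between gels. It assumes, however, that boiling ends the reaction for good. SpyCatcher and SpyTag can apparently go on joining in stored sample buffer, possibly after some refolding. His tubes contained both free partners and waited for different periods, so the older samples may have gained an advantage. Reheating cannot break the bond, and linear densitometry says nothing about when it formed.

He should present the current percentages as upper bounds and withhold the ranking. Inflation of around twofold may be possible, but support for that figure is slight, and he should not divide by it. We recommend this repeat.

1. Prepare the gel in advance and time the reactions to end together. If they must be done on separate days, run a gel each day with the same unreacted reference.
2. At two hours, add SDS buffer, heat for five minutes at 95 °C, and start electrophoresis without delay.
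3. Measure the unshifted tagged band, U, and the equally loaded reference band, U0. Rank the conditions by 1 − U/U0.

If he cannot avoid keeping samples, he could add a large excess of free SpyTag peptide before denaturation to use up the remaining SpyCatcher, then freeze aliquots at −80 °C. That precaution is logical but unproven, so he should test it in three steps.

1. Divide an incomplete reaction, running one portion at once and the rest after the longest planned storage, with the same thawing and warming.
2. Boil each partner alone, combine them at working concentrations, and run the mixture both fresh and after that storage. Conjugate here can only have formed after denaturation.
3. Adopt the procedure only if the fresh and stored portions agree within replicate variation and the boiled mixture contains negligible conjugate.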